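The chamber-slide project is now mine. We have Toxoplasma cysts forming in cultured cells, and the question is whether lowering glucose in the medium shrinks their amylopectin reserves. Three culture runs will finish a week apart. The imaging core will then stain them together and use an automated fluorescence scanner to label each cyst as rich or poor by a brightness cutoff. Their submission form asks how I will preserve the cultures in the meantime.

I nearly wrote down cold methanol, thinking it would keep sugars from washing out. That logic belongs to soluble glycogen, though, and these granules are water-insoluble. Cysts fixed and left in methanol at −20 °C fluoresce less after periodic acid–Schiff staining. My groups might keep their order, yet the scanner could label well-stocked cysts as poor simply because they slipped under its cutoff.

The form will instead specify 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then PBS at 4 °C until staining, for all three runs. I'll ask the core not to transfer anything into methanol afterward, as nobody knows whether that is harmless. They should use one unsaturated exposure and one cutoff, with no older methanol slides mixed in.

I have only qualitative evidence from tissue cysts to go on, so spare slides from the first run can test both preservation routes. Others can test a brief wait against the full wait in PBS, since slide age might otherwise pass for variation between runs.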